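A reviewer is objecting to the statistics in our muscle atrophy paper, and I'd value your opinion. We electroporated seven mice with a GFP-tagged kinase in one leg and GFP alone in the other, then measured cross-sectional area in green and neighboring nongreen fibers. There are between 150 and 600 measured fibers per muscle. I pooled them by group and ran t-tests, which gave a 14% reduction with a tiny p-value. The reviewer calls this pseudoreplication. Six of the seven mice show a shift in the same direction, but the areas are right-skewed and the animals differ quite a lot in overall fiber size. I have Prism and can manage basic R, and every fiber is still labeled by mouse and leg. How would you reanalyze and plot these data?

The reviewer is right: your sample size is seven mice. Log-transform the areas to handle the skew, then calculate mean log area for green minus nongreen fibers in each muscle, which removes differences in overall size. Compare kinase and GFP-only legs with a paired t-test in Prism. Back-transform the mean difference and its 95% confidence interval to report a percentage change.

Plot each leg's green/nongreen geometric mean ratio, joining each mouse's legs, with a reference line at 1. Put fiber distributions in the supplement.

If the reviewer wants a mixed model, use lmerTest with log(area) ~ construct * green + (1 + green | mouse) + (1 + green | mouse:leg), where the interaction tests the kinase effect. Expect a much larger p-value either way, and keep the discordant mouse in.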